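A mouse's knee can light up on a PET scan with few injected cells inside it. The cells were loaded with radioactive zirconium, but those that die release the metal, which settles in bone and is credited to them.

In flow cytometry, natural killer cells cultured with activated T cells acquire the T cell marker CD3 by contact, and are then discarded as T cells. Both errors come from trusting a marker after it has had time to part from its owner.

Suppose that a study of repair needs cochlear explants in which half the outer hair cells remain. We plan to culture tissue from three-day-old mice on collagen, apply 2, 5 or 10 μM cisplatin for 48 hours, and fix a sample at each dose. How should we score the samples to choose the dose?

The customary score is the number of hair bundles, the surface tufts stained by phalloidin. Like the metal, a bundle stands in for a cell, and two days of injury give the two time to separate. Here the marker stays put while its owner disappears, so the chosen dose would leave fewer cells than intended.

Cisplatin can decapitate hair cells, leaving bundles without bodies. At 5 μM for 48 hours this affects roughly 7% of cells, against about 2% with gentamicin, for which bundles alone can suffice. The rate at our other doses must be measured. Stain with phalloidin and an antibody to myosin VIIa, which marks the body, and image downward through matched 220 μm lengths. Accept only bundles joined to bodies, and choose the dose at which this count is half that of untreated explants.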